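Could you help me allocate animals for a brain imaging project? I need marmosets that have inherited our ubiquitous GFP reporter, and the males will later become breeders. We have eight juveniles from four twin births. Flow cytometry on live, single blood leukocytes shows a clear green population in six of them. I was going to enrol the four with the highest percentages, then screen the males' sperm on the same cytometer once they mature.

Genotype blood-depleted fibroblasts before enrolling anyone. Marmoset twins exchange blood stem cells, so those green leukocytes may belong to a sibling.

Culture skin fibroblasts, freeze and thaw them, regrow them for at least five days, and run transgene PCR with a host-gene control. Treated cultures from females with twin brothers should be SRY-negative. Enrol confirmed carriers and assess brain expression separately.

Before breeding a male, require a positive sperm PCR too. Limited evidence indicates that even a non-carrier's sperm can fluoresce when his twin is transgenic.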